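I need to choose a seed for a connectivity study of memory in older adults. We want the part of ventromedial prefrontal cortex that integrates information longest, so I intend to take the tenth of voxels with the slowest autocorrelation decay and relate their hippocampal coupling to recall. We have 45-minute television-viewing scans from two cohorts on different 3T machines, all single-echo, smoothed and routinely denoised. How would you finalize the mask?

Choose the seed from decay maps adjusted for signal quality. Poorly imaged voxels beside the sinuses can fluctuate slowly, so your raw top tenth might largely select artifact and carry it into the recall analysis. Divide each voxel's original mean by its temporal standard deviation, and regress decay on that ratio within each cohort. Plot the relationship too, since it has not appeared consistently across labs. If the two residual maps correlate, use voxels ranking high in both, accepting that replication cannot exclude anatomical artifacts. Otherwise, define the seed anatomically.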